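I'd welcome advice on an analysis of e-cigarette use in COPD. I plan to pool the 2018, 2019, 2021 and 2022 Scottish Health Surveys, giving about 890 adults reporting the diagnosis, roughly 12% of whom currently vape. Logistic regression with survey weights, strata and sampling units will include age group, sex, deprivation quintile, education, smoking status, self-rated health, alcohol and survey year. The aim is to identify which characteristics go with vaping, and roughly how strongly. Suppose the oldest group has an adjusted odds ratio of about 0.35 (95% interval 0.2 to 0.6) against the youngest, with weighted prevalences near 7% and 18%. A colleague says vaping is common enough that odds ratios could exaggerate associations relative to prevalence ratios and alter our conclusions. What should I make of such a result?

My starting point is that reading an odds ratio as a prevalence ratio comes from work on rare outcomes. It relies on nearly everyone in both groups being a non-case. Here 93% and 82% are non-vapers, so I expect some exaggeration, and I can work out how much.

Your prevalences give a crude ratio of 7/18, or 0.39, and a crude odds ratio of 0.34. Converting the adjusted 0.35 at a reference prevalence of 18% gives roughly 0.40, with an interval of about 0.23 to 0.65. That shift is tiny beside the uncertainty. I would need a reference prevalence nearer 50% to move the ratio to about 0.5, and even then the direction would hold.

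I also wonder about the amount of information, since logistic regression relies on having enough events. About 107 vapers for perhaps 20 coefficients is modest, and thin categories such as never-smokers may give unstable estimates. But the adjusted age result almost matches the crude one, so I see no sign that overfitting has inflated it.

I would take the result as it stands: among adults reporting COPD, vaping is substantially less common in the oldest group, at roughly 40% of the prevalence in the youngest, and the other measured characteristics do not explain this away. Your colleague's arithmetic is right, but it does not alter that conclusion. Keep the model, describe 0.35 as an odds ratio, and give the weighted prevalences alongside it.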